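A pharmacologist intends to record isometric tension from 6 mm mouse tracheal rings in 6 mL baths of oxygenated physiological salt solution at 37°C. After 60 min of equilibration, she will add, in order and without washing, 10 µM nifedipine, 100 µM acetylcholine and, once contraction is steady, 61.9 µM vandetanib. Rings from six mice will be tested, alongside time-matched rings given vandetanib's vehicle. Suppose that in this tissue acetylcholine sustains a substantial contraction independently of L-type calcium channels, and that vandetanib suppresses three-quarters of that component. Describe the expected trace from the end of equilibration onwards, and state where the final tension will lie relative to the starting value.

The transducer records passive preload plus any active muscle tension, so the first question is what the starting value contains. If it included substantial spontaneous tone, nifedipine or vandetanib could remove that too. To bring the final reading below the start, the lost tone would have to exceed the remaining quarter of the acetylcholine response. Mouse trachea has little intrinsic tone, however, and its equilibrated baseline is essentially passive, so this is unlikely.

Next, the induced tension could fade for reasons unrelated to vandetanib, such as hydrolysis of acetylcholine by tissue cholinesterase. The bath holds 600 nmol against one small ring, and 100 µM lies near the top of the concentration-response curve, so most of it would have to disappear to mimic the stated relaxation. Any modest fade will show in the time-matched vehicle rings.

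Finally, the L-type component could return if nifedipine were lost. Nothing is washed out, leaving photodegradation as the main route. At 10 µM there is a large excess over the concentration needed for block, and ordinary protection from light is sufficient. The plateau therefore already consists of the L-type-independent component, and the three-quarters suppression applies to its whole height above baseline.

The trace should stay essentially flat when nifedipine is added, rise with acetylcholine to a sustained plateau, and then fall after vandetanib to a lower steady level, while vehicle rings remain near the plateau. If the starting tension is T and the acetylcholine-induced rise is A, the final tension will be about T + 0.25A. It will lie above the starting value by about one quarter of the contraction developed in nifedipine.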